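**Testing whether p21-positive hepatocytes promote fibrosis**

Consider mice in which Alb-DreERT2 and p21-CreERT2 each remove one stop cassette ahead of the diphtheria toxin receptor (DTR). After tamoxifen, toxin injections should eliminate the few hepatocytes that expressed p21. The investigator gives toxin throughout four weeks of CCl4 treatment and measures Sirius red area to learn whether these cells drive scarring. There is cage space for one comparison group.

The measured collagen comes from CCl4 injury, the intended ablation and any unintended killing. Because Dre acts across the lineage, most hepatocytes retain just one stop, and slight read-through could let weeks of toxin scar the liver. Controls without Dre escape this, so ablation looks less helpful than it is.

Fill the available cages with littermates carrying only Alb-DreERT2 and DTR, and match their tamoxifen, toxin and CCl4 exactly. Support for this mechanism is thin, so first test whether toxin injures such mice after tamoxifen without CCl4.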